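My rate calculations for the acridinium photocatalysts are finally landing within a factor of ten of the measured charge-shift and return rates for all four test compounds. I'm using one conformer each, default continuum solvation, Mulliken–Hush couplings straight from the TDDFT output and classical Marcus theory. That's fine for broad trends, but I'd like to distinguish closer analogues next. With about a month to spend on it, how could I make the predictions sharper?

Your best return will probably come from better driving forces and a switch to Marcus–Levich–Jortner theory. An error of 0.1 eV can change a rate severalfold, and classical Marcus theory exaggerates the slowdown of inverted-region return.

Spend the first week on those. Use an effective mode near 1500 cm⁻¹, four-point inner reorganization energies for each compound and state-specific solvation. Anchor the energies to redox potentials and 0–0 energies measured under identical conditions, or use a tuned range-separated functional for unmade analogues.

Give the next two weeks to geometry. Keep conformers within about 3 kcal/mol and scan any donor–acceptor torsion in 10° steps, because a nearly perpendicular minimum can badly underestimate the thermal coupling. Boltzmann-average the rates if interconversion outpaces transfer, and otherwise predict separate decay components. Spot-check the couplings by fragment charge difference, using a multistate treatment where local states mix in.

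In the last week, freeze the protocol and predict two or three compounds you haven't used, since four are easily overfitted. Work in ratios to one reference compound so that shared errors cancel. Resolving threefold differences is a reasonable goal, but call any pair a tie if a second functional reverses its order.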